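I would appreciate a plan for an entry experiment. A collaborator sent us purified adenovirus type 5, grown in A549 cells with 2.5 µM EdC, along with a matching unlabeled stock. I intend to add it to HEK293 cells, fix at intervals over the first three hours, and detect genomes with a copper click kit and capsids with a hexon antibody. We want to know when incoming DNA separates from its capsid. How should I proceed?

Each genome spot comes from EdC built into the DNA while the virus was being made, so the producer cells determine whether there is anything to detect. Labeling fails when adenovirus replicates in HEK293 or HER911 cells, which call for vinyl-deoxyuridine and an acridine orange–tetrazine probe. Your stock was labeled in A549 cells, where EdC works. Your HEK293 cells merely receive that DNA, so go ahead with the copper click.

1. Check the stock on polylysine coverslips. Intact capsids shield DNA from azide detection, so use your collaborator's heat-opening procedure before staining hexon and clicking.
2. Treat the unlabeled stock identically and use it to set a threshold. Divide click-positive hexon spots by all hexon spots to obtain the labeled fraction, which may be less than one.
3. Bind virus to cells in the cold, wash, and warm them to synchronize entry. Use coated coverslips, since HEK293 cells detach easily. Run the unlabeled stock in parallel, and add no further EdC.
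4. At warming and at each later time point, fix with 3% paraformaldehyde for 15 minutes. Follow with 10 minutes in 25 mM ammonium chloride and 5 minutes in 0.5% Triton X-100.
5. Immunostain hexon, then perform the azide reaction with freshly mixed kit reagents. Choose well-separated fluorophores.
6. Collect confocal stacks with constant settings, including a nuclear counterstain. Define genome spots against the cells that received unlabeled virus.
7. For each time point, report genome spots per cell, the proportion without overlapping hexon, and the proportion inside nuclei.

Expect few genome spots at the start, when most DNA is still enclosed. They should appear as capsids open, and the rise in hexon-free spots gives you the timing of separation.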